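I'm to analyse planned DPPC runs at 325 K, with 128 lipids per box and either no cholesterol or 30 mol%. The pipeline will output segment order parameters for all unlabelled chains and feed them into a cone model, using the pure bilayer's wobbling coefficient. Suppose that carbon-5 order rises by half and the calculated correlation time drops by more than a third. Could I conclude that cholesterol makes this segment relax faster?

Where would the second number come from? Only one measured input changes between the samples, yet I'd be claiming two findings. Whenever a formula holds speed constant, less room means less time to explore it. The output would repeat that assumption whether or not it was true.

So my shorter time would just be the higher order in different units. I could claim ordering, but acceleration might be wholly fictitious. In simulated fluid DPPC, cholesterol can order the upper chain strongly and leave its effective time nearly where it was. In cone language, diffusion slows enough to compensate, though that is a description and the cause is unknown. Nor could a carbon-5 spin label arbitrate, since it can slow twofold under those conditions. Other groups get mixed results, so I mustn't assume a flat time either.

I'll get the time from the trajectories themselves. For each sn-2 carbon 5, I'll normalise the cross product of the two C–H bonds and average its P2 autocorrelation over lipids and time origins. One bond alone won't do, as it can show a speed-up that the segment axis lacks. After confirming a plateau, I'll fit its height and two exponentials freely, and claim faster relaxation only if the weighted decay time falls by more than its uncertainty.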